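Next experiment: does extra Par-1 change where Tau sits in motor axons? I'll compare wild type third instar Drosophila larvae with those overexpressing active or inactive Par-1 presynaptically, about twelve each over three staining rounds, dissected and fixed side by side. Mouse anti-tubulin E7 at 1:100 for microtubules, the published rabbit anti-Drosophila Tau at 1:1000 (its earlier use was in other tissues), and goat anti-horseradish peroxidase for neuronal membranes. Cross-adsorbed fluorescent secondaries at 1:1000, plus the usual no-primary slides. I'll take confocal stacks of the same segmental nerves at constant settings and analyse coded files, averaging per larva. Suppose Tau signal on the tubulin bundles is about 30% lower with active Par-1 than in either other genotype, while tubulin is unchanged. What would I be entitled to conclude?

Let's start with what the rabbit antibody sees. Our no-primary slides test only the secondaries, so it could bind something besides Tau in nerves. But a constant background would shrink a real difference. To create this one, the other target would have to contribute at least 30% of the signal and respond specifically to active Par-1. That is possible, but much less economical than a change in Tau, a known Par-1 substrate. Staining Tau-null nerves would check it.

Could phosphorylation hide the epitope? That would matter for a single-site antibody, but a rabbit polyclonal probably recognises several sites. As for fixation and permeabilisation, we treated the genotypes together, and unchanged tubulin argues against poorer penetration or microtubule loss. Those steps could wash out loosely bound Tau, though that would itself reflect a change in Tau.

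So we can conclude that extra Par-1, through its kinase activity, reduces Tau staining on axonal microtubule bundles by about 30%, assuming the two transgenes express comparably. The likeliest reading is that less Tau sits there. Confocal imaging cannot separate bound from nearby free Tau in these thin axons, so we haven't yet distinguished detachment from reduced delivery or lower total Tau.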